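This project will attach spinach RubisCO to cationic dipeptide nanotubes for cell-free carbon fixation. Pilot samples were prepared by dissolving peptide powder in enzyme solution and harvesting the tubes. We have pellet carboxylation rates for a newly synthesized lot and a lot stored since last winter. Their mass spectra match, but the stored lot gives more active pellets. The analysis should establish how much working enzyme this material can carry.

Unassembled cationic peptide can inhibit RubisCO while finished nanotubes barely affect it. Stored powder may be partly assembled, so the pilot rates cannot establish capacity. We will examine both lots by electron microscopy and assay enzyme alone, with fresh monomer, and with isolated tubes, matching peptide concentrations.

Each lot will then assemble without enzyme for three days. We will pellet the tubes (400,000 g, one hour, 4 °C), replace the supernatant with fresh buffer, load graded enzyme amounts for 16–20 hours at 4 °C, and repellet. Active loading will equal pellet activity / (free-enzyme specific activity × scaffold mass).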